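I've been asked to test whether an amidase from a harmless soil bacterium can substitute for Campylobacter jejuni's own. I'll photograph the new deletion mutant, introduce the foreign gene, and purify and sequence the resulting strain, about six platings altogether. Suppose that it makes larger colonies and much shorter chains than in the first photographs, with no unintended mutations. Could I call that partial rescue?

My before and after would differ in time spent growing as well as in the treatment. Whenever a defect can subside unaided, whatever was added meanwhile gets the credit.

This deletion can produce just that improvement by itself in about five passages, for reasons unknown and without a detectable suppressor. An entirely inactive foreign enzyme could therefore look useful, clean genome and all.

I need to measure how far the mutant recovers alone. I'll freeze several independent isolates immediately, then take empty-vector controls through the same six platings as the test strains, with the parent alongside. After minimal regrowth, I'll compare the earliest stocks with all their descendants for plate growth and full chain-length distributions. The early stocks will give my best estimate of the deletion's severity, and I'll claim rescue only for improvement beyond that of the equally passaged controls.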